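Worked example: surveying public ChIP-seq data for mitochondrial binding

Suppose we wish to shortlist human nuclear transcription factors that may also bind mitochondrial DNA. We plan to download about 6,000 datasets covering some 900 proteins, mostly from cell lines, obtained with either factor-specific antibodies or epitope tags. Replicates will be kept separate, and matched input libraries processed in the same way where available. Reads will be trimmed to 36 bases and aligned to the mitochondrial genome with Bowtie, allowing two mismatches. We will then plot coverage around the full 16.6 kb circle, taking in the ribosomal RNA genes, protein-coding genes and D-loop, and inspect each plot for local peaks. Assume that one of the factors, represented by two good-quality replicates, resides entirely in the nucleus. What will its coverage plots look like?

Start with how much mitochondrial DNA comes along anyway. Cells carry hundreds to thousands of copies, and some survives every pull-down. If roughly 0.1–1% of 20 million reads are mitochondrial, you get about 40- to 400-fold coverage without any binding. Sampling noise is then only around 5–15%, so even modest systematic biases will look like reproducible features.

The D-loop is the strongest candidate for such a bias. Many molecules carry a third strand there, the roughly 650-base 7S DNA, which displaces one parental strand. Copy number alone adds at most about 50%, and single strands ligate poorly, so that would give only a small bump. However, this partly single-stranded, protein-rich region also crosslinks, shears and sticks to beads differently. Because the background is just a tiny retained fraction of the starting DNA, raising nonspecific recovery from, say, 0.01% to 0.05% gives a fivefold peak. That is plausible whichever antibody or tag is used, and input will not fully reproduce it because it skips the pull-down.

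You should also consider nuclear copies of mitochondrial sequence. With 36-base reads, two mismatches and no competing nuclear reference, many of their reads will align. A few copies against hundreds of genuine genomes usually contribute little, but a copy bound by your factor and enriched 50-fold could create an additional local peak, especially in preparations depleted of mitochondria.

So expect substantial, uneven coverage around the circle, most likely with an apparent D-loop peak in both replicates, despite the factor being entirely nuclear. The peak may be split by the reference junction, where spanning reads fail to align. Don't shortlist on D-loop signal alone. Compare each profile with unrelated factors and IgG or untagged controls from similar preparations, check reads against the nuclear genome, and favour factor-specific peaks elsewhere with offset forward and reverse strand signals.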